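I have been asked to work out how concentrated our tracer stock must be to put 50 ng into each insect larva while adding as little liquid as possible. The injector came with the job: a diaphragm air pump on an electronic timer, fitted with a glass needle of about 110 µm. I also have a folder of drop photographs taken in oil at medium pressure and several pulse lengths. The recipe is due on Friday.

Concentration is dose divided by volume, so I first need the smallest repeatable volume. The folder probably cannot give me that. At reduced pressure, ejection becomes dependable only with longer pulses, presumably because the pump is slow to overcome the meniscus. Using those photographs could commit us to about twice the liquid we need.

I will recalibrate at full pressure with no restrictor, beginning at 10 ms and working down in 1–2 ms steps. At each step I will photograph replicate drops, record misses, and convert diameters with V = πd³/6. I want the shortest pulse before failures appear or the spread widens sharply.

Then the stock in mg/mL is 50 divided by the volume in nL. If I get 25 nL, for instance, I need 2 mg/mL. I cannot assume that figure, since little is known about how well it transfers between rigs. I must also recheck with the finished stock, because viscosity raises the minimum, and sweep the settings again for backpressure in the larvae.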